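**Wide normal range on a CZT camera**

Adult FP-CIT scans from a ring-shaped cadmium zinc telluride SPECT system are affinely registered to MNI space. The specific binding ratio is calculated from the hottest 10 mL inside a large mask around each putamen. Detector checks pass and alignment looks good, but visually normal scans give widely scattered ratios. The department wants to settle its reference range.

Such scatter arises partly in registration, whatever the detector. Striatal volume grows only as roughly intracranial volume^0.4, so enlarging a small head leaves oversized striata. A fixed 10 mL then captures just their hottest core and inflates the ratio, while large heads read low.

Take DET, the absolute determinant of the affine from native to template millimeters, which must be larger for smaller heads. Average the hottest 10 mL × DET^0.6 per side, then rebuild the reference range. Confirm on your camera that normal ratios now depend less on DET.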